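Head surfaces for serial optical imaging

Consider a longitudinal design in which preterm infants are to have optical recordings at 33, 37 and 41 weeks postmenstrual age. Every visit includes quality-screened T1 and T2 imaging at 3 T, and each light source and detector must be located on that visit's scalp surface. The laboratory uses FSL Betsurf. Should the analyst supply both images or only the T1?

Supply only T1, and for sensor positions go further and threshold it automatically. Adding T2 can more than double the 95th-percentile error against T1 tracings while the mean barely rises. Even T1-only fitting can leave large worst errors, which thresholding can cut by roughly two thirds at similar average accuracy.

Select the intensity that maximises w0 × w1 × (m0 − m1)², with w the share of voxels and m their mean intensity below and above it. Fill the outline in three planes. Since protocols differ, check it against the T1-only fit, then place the sensors on the thresholded scalp.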